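Glance at a healthy-looking sheet of cells and you might declare it uninfected. With mild Newcastle disease vaccine vectors, you could be wrong: some cell lines support infection while barely changing in appearance, so counts based on damage run low. When detection relies on an aftereffect, whatever fails to produce it goes uncounted.

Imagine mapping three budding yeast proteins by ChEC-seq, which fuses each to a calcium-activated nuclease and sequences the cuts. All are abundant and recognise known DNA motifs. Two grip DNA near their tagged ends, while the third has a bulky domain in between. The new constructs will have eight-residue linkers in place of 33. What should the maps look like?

Here binding is the infection, and a cut is the damage that gives it away. One might hope for three crisper maps, but the first two may scarcely change, and the third could be blank. Shortening can extinguish cleavage, probably by stranding the enzyme away from DNA. The evidence covers few proteins, so only a side-by-side test would tell whether this one will masquerade as a nonbinder.

The virologist's answer is to choose cells that show infection, and the mapper's is to choose a tether that shows binding. Keep the roughly 33-residue linker, most of it a 3×FLAG epitope tag, for all three. To learn which way a protein faces, put the nuclease on whichever end lies nearest DNA. Read both position and direction about 30 seconds after adding calcium, and treat late peaks with poor motifs as unconfirmed until another method supports them.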